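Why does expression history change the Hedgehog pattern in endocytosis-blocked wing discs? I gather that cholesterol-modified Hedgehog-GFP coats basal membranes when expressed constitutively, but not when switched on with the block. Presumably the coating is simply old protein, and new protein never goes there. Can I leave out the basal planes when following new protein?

The difference is real, but those patterns don't establish your explanation. Constitutive protein accumulates basally to varying degrees, while newly induced protein arrives mainly as puncta, without a visible coating at 8 or 24 hours. Old or overexpressed protein is a plausible source of the coating. However, a little new protein on those membranes might escape detection, so "never" goes too far.

The induced puncta also occur basolaterally as well as apically. Induce as you block, include uninduced and unblocked controls, and keep every plane, at about 0.5 µm spacing.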